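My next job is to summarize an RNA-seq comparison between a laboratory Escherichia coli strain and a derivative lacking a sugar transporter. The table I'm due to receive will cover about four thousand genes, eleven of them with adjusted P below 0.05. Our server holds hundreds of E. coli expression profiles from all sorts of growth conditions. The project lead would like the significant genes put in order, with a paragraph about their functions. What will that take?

Eleven significant genes is a very short list, and that settles the method.

I know that in E. coli the significant genes with more variable expression across conditions tend to show larger fold changes. With a long list, I would use the profiles on our server to measure that variability and test for the correlation. If it were positive, I would regress it out and compare enrichment from the two rankings.

That adjustment, though, needs one smooth curve for genes going up and another for genes going down. However my eleven divide, one curve would rest on five points at most. The fits would chase individual genes, and the residuals would give me an unstable order. Having hundreds of reference profiles doesn't help, because they add no points to those curves.

So I'll use the usual log2 fold change ranking alone. I'll list all eleven with their directions, adjusted P values and annotations, and write the paragraph from what is known about each gene.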